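Can an analysis pass its own checks and still mislead? The program BAPS sorts individuals into genetic populations. With large datasets, repeated runs can agree on too few groups, because all share a ceiling setting that makes the initial search too coarse.

In dim retinal images, fluorescence appears to last longer when photons are pooled by cell than by small pixel patch, possibly because sparse counts miss the late glow. Both fits look good. In each case, the checks leave an influential choice untouched.

**Exercise.**

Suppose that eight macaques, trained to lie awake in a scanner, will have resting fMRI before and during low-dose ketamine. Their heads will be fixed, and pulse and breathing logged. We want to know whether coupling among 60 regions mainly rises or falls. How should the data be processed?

**Solution.** Clean-up corresponds to the ceiling or the pooling rule: all eight animals could agree because they share it. Unlike clustering, it offers no score that identifies the better answer.

In humans given ketamine, physiological or tissue regression yields mostly increases, probably from leftover artefacts, while denoising by independent component analysis (ICA) yields mostly decreases. In macaques, a misleading rise is a suspicion to test.

Do not rely on the logs alone. Remove ICA noise components, physiological terms and 24 motion terms together, then compare with physiological and tissue models lacking ICA. Add phase-randomised versions of the ICA and physiological regressors to the tissue model to see whether their number explains any difference. Label changes that disagree as pipeline-dependent.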